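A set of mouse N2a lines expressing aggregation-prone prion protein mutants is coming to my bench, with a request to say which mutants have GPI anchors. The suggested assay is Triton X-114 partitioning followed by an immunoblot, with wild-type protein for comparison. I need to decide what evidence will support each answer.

I can't reject an anchor because of aqueous signal. In these cells, some anchored mutants divide between the phases while wild-type protein largely enters detergent.

I'll denature in 3 M guanidine hydrochloride, dilute, separate at 37°C, and throw away the aqueous layer. Stopping at dilution, around 0.5 M guanidine, would leave phosphatidylinositol-specific phospholipase C (PIPLC) without visible effect. I'll therefore redilute the recovered detergent layer, incubate matched portions with and without PIPLC, and separate once more. I'll report an anchor wherever the enzyme depletes the mutant from detergent.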